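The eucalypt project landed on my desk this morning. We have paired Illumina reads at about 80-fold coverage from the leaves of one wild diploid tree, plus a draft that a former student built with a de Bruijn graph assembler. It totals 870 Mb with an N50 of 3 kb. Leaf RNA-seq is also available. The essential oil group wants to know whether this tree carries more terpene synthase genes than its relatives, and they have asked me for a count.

I can't just count hits. A wild outcrosser may be 1% heterozygous or more, and a draft this broken can be about half again too long while still lacking real sequence. Alleles probably come out as separate contigs, which I would mistake for extra genes. Dropping short contigs would only hide that.

1. I'll estimate haploid size and heterozygosity from the raw k-mer spectrum.

2. I'll reassemble with several settings, including neighbouring values, since one small change can shatter a build. A sharp drop in length between 200 bp and 1 kb cutoffs counts against a candidate.

3. The deciding check is to map the reads back, remove duplicates, call variants, and divide SNPs by sequence length. Where both alleles were assembled, reads go to their own copy and SNPs vanish. Excess length with low heterozygosity therefore indicates expansion. I want a contiguous build matching both k-mer estimates.

4. If a trusted assembly of this species exists, I'll align to it. The expanded fraction is [A − R(1 − m)]/A, with A my assembly length, R the reference length, and m the fraction of reference missing.

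5. I'll count predictions without transcript or protein support. Low BUSCO duplication won't reassure me, because broken copies may score as fragmented or missing.

6. I'll match terpene synthase regions to my best build at 98% identity, counting each reference base once, then at about 80% to seek collapsed paralogs. Greater length with lower depth and heterozygosity suggests expansion, and the reverse suggests collapse. Lower depth with higher heterozygosity could be both, so I'd inspect repeats.

7. I'll test functional enrichment between builds, with a shared 1 kb cutoff and false-discovery correction. The reads are identical, so any difference is technical.

The evidence for this behaviour is narrow and comes from nematodes, so my own runs must show which settings fail in a tree.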